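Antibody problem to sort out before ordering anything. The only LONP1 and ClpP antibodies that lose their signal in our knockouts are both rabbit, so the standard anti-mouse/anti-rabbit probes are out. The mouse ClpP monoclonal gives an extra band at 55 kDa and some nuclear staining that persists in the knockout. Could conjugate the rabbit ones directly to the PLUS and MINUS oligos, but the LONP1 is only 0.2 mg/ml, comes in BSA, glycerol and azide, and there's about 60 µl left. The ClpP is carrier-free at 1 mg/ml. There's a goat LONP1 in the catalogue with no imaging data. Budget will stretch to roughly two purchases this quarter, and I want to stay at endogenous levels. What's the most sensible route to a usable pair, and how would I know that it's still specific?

I'd buy the goat LONP1 and test it by IF in wild-type and knockout cells. Skip the mouse ClpP, and don't conjugate your LONP1, as 12 µg is unlikely to survive cleanup in useful amounts.

- If the goat signal is mitochondrial and disappears in the knockout, buy the anti-goat probe complementary to your anti-rabbit one.
- If it fails, buy one conjugation kit and label ClpP with MINUS. Apply rabbit LONP1, then anti-rabbit PLUS, wash, block with excess rabbit IgG, and add the conjugate last. This needs more optimisation because the probe can capture the conjugate.

Either way, PLA counts should fall to single-primary background in both knockouts. Include an unrelated matrix protein if you can, since crowding alone can produce dots.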